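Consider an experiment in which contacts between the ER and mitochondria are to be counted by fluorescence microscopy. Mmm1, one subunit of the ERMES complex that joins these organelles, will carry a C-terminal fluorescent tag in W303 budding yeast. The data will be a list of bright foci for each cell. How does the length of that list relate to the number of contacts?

A focus records concentrated Mmm1, whereas a contact also requires a mitochondrion. Thus N = A + S, where N counts all foci, A those on mitochondria and S those elsewhere. Equating N with contacts requires S = 0.

In about a quarter of W303 cells so tagged, S exceeds zero, and those foci lack detectable ERMES partners. N alone cannot reveal S, so Mmm1 foci must be compared with a mitochondrial channel in individual slices. For new measurements, use Mdm12 or Mdm34, tagged C-terminally at the native locus, together with that channel.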